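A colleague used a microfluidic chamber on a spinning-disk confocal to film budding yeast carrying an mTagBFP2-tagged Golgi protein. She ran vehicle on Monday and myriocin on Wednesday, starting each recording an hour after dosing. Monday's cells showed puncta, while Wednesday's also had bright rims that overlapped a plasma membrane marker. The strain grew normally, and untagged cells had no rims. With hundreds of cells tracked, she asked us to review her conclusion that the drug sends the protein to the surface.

Movies like these record the location of the whole fusion, which depends on the fluorophore as well as the protein. In budding yeast, many mTagBFP2 fusions show spurious plasma membrane signal in some experiments and look normal in others. Monday and Wednesday could therefore have differed without any drug, however many cells were tracked.

Her controls cannot settle this. Untagged cells exclude autofluorescence, the marker confirms position, and normal growth does not establish correct localization. We recommend the following work.

1. Replace mTagBFP2 with GFP, preserving promoter, linker, terminus and copy number. This matters most, and moving the blue tag to the other end is no substitute.
2. Run both strains with vehicle and drug in parallel chambers on at least three days. Calculate the fraction of cells with rims separately for each day. An unrelated mTagBFP2 fusion is a useful addition, although its lack of rims would not clear hers.
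3. Claim relocalization only if rims reproducibly follow treatment with GFP too. Report rims confined to mTagBFP2 as a probable tag artifact.
4. Check the puncta separately against markers of the Golgi and other punctate organelles, using about 30 cells in each of three replicates. Count a match when puncta share a z-section and overlap by more than half their area.
5. Divide matched puncta by total puncta in each channel, relying on the channel with fewer puncta if brightness differs. Aim for above 44% with the intended compartment and below about 5% with others, counting late Golgi and early endosomes together.

The tag's behavior is known only qualitatively, from one laboratory's unstressed log-phase cells at 30 °C, so her rims may yet be real. For now, her draft should mention them as a suspected artifact and draw no trafficking conclusion.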